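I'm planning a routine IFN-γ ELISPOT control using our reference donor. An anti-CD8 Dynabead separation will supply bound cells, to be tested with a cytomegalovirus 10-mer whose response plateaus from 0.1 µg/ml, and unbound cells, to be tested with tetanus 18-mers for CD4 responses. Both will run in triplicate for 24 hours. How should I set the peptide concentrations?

The natural choice is one concentration across the plate, so ask whether your two populations have conflicting requirements. When they do, a shared dose shortchanges one of them. This happens when both receive 18-mers: CD8 responses fade below about 3 µg/ml, while CD4 counts appear roughly threefold lower at 3.3 than at 0.33 µg/ml. Nobody has established why.

The conflict depends on the CD8 cells needing a high dose, and yours don't. Short peptides can stay active at concentrations where long ones fail, and your 10-mer is already on its plateau below the dose that suits CD4 cells.

Go ahead with 0.33 µg/ml per peptide for both fractions. Plate the CD8 cells with their beads attached, and report spots per 500,000 starting PBMCs.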